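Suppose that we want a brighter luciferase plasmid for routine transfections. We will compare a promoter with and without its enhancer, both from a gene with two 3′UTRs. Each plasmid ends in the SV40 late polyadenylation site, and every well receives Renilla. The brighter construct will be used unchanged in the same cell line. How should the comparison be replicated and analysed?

Variable DNA uptake is the first concern, but Renilla normalization covers it. Less obviously, a native step has been replaced by one too efficient to improve. An enhancer that aids cleavage at a weak proximal site can look idle beside SV40, so a claim about the gene would require both sites and endogenous isoform measurements.

Here, though, the plasmid tested is the plasmid to be used. Any benefit that SV40 masks in the test will be equally absent in service, and cannot change the choice.

Keep the two constructs. Transfect equimolar amounts in triplicate wells on three separate days, using independent DNA preparations. Average the normalized readings within each day, and estimate the enhancer's effect and confidence interval from the daily log ratios.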